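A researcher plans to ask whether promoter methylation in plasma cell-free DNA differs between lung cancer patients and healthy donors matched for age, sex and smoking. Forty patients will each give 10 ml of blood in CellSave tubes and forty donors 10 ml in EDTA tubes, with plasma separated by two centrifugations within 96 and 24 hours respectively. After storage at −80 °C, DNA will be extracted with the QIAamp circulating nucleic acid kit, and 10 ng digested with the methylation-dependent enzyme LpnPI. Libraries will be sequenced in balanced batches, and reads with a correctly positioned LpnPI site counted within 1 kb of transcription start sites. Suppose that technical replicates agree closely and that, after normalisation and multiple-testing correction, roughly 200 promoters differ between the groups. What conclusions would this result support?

Tube type and processing delay coincide exactly with diagnosis, so any consistent effect of either would survive replication, balanced sequencing and statistical correction. The question is whether either is large enough to produce 200 differences.

CellSave contains EDTA and a cell-stabilising preservative. A fixative could crosslink DNA to protein or leave adducts that hinder LpnPI, and missed cuts would resemble lower methylation. However, mild fixation neither adds nor removes 5-methylcytosine. Proteinase K digestion with heating, followed by silica washes, removes protein, free preservative and the EDTA that would otherwise sequester the enzyme's magnesium. Equal DNA input and normalisation then absorb general losses in yield or cutting, while the site-position filter rejects most unrelated fragments. Residual damage would have to be substantial and selective for particular promoters, which is unlikely after this treatment.

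The wait before centrifugation could also release leukocyte DNA and dilute the circulating signal. Leakage is usually modest within 24 hours in EDTA, and CellSave is designed to restrain it over 96 hours. Double centrifugation removes cells that would otherwise burst on freezing. Since most cell-free DNA already comes from blood cells, a small addition should shift the profile little. Fragment sizes, the fraction of reads passing the LpnPI filter and a few donors sampled in both tubes would check these handling effects.

The result would therefore support the conclusion that plasma promoter methylation differs between these lung cancer patients and matched healthy donors, with the tubes an unlikely explanation. The roughly 200 promoters would be reasonable candidate markers. Their signals could come from tumour DNA or from altered turnover of blood and other cells, so tumour origin, effects on gene expression and diagnostic accuracy would each need separate evidence.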